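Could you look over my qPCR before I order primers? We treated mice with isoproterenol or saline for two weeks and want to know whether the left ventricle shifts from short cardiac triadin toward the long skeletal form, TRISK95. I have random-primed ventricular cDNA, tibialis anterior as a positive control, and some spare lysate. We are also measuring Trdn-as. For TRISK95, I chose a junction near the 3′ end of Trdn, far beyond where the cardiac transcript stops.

That pair would probably overstate baseline TRISK95 and understate its induction. In mouse heart, the Trdn-as promoter also drives a non-coding sense RNA whose unannotated first exon splices onto the distal Trdn exons. It gives an identical amplicon, so sequencing the product or using strand-specific reverse transcription won't help. The bias is unquantified but could account for most of your saline signal.

1. Move the forward primer upstream of the Trdn-as promoter. Amplify from the last shared sequence, around exon 8, into skeletal-specific exons 9–10, excluding the cardiac-specific end. Check these landmarks, since numbering varies.
2. Make the product depend on splicing, because Trdn-as reaches exon 8.
3. Run your distal pair alongside. For each, calculate Q = E^(tibialis Cq − ventricle Cq), with E the amplification factor per cycle. A large distal excess suggests internal initiation, which 5′ RACE can confirm.
4. Check protein size by western blot. The upstream junction can also detect TRISK51, so naming TRISK95 requires protein data, long-range PCR or long reads.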